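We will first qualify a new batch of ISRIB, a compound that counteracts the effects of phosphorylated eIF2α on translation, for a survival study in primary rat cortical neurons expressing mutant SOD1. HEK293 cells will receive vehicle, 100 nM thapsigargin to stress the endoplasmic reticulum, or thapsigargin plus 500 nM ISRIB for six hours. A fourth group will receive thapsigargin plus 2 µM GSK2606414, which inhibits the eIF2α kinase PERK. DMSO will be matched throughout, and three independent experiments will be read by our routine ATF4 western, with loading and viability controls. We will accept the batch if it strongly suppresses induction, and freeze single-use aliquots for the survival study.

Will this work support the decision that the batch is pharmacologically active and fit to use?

Thapsigargin empties calcium stores in the endoplasmic reticulum, activating PERK and raising ATF4 translation, but a strong enough stress can also outrun ISRIB. The compound stabilizes active eIF2B, and very high levels of phosphorylated eIF2α overcome that effect, so a good batch could look inactive. However, 100 nM thapsigargin in HEK293 cells lies within the range where ISRIB works, and 500 nM is many times its half-maximal concentration. Strong suppression is therefore expected, even if a faint band remains.

Calcium disturbance can also kill cells, and DMSO can add stress of its own. Either might alter ATF4 independently of the intended mechanism. Six hours at this dose is generally too short for substantial death, and both exposures are matched between the groups being compared. A toxic contaminant that removed the band by damaging cells should register in the viability and loading controls.

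GSK2606414 inhibits other kinases, including RIPK1 and KIT, and at micromolar concentrations it can activate GCN2, which might leave some ATF4. Its role here is only to show that induction can be suppressed. Acceptance rests on thapsigargin with and without ISRIB, and neither of those groups contains the kinase inhibitor, so its other actions cannot produce a false pass.

ISRIB itself restores general translation as well as lowering ATF4, which could help or harm neurons burdened with mutant SOD1. That uncertainty belongs to the survival study and has no bearing on batch quality. Its target is highly conserved between humans and rats, so activity in HEK293 cells is relevant to the intended use. A single concentration will not establish exact potency, but the decision does not require that, and frozen single-use aliquots should preserve the activity demonstrated.

The work is very likely to support the decision. Strong suppression of ATF4 induction in three independent experiments, with loading and viability preserved, would justify accepting the batch as pharmacologically active and fit to use. The qualification should proceed as planned.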